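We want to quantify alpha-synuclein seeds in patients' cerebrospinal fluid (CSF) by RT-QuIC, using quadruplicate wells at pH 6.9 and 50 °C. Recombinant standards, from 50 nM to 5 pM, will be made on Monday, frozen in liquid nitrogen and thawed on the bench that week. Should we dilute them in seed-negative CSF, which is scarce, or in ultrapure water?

Whichever liquid you choose will surround the reference during storage as well as measurement. At either stage, a medium can change activity while nominal concentration stays put.

In water, these fibrils can give markedly shorter lags after a single freeze-thaw, and shorter ones after five, perhaps because they fragment. The weakest standards gain most, so patients with little seed would be particularly underestimated. In CSF, five cycles make no obvious difference.

Use the CSF, divide the standards into single-run portions, and log each freeze. Reserve some unpooled fluid too, because CSF has its own effect, which is acceleration in one laboratory and inhibition in another. Add the same dose to several donors' negative CSF and to a fresh water control. Lags may differ by hours, so leave extra run time and present between-patient quantities as approximate.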